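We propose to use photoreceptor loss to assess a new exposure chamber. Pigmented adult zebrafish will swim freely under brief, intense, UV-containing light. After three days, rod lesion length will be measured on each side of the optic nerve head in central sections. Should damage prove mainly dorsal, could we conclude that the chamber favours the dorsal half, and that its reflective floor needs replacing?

This inference treats a landmark as the axis of symmetry. Viewed from an off-centre origin, even a perfectly centred pattern looks lopsided, inviting a physical explanation for an imbalance created by the coordinates.

Your origin, the nerve head, is ventral in zebrafish. This type of exposure ordinarily produces a rod lesion dorsal to the nerve, although most of it is in the ventral half. The proposed result would therefore establish neither a dorsal bias nor a faulty floor, and you might rebuild the chamber to correct the wrong asymmetry.

Please define the halves at the midpoint of the complete retinal arc. Measure the rod lesion in each direction from there, using a fixed rhodopsin threshold, and compare percentages of the half-arc within each fish. Analyse any cone labels separately, since UV and blue cone lesions tend to reach farther dorsally. To test the floor, repeat these midpoint-based measurements with it covered.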